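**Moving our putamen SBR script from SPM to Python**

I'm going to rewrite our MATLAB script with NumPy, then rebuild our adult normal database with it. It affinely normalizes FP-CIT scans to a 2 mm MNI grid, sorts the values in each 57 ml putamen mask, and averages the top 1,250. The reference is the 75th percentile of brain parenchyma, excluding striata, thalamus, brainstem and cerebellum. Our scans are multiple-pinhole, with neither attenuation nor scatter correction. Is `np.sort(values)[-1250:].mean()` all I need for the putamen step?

**Best answer**

That line reproduces your script, including its tendency to give higher SBR in smaller heads. Use it to confirm that the port matches, then make the count depend on the registration before you build the database:

```python
det = abs(np.linalg.det(A[:3, :3]))
n = int(round(1250 * det**0.6))
sbr = min(
    np.sort(img[mask])[-n:].mean() / ref - 1
    for mask in (left_mask, right_mask)
)
```

Take most care over `A`, which must map native millimeters to template millimeters. Registration software often stores the reverse mapping, or a mapping between voxel indices. Convert to millimeters using both image headers, and invert if necessary. With the direction reversed, small heads would get fewer voxels and the trend would get worse. Your determinants should center near 1.4, span roughly 0.9 to 2.0, and be largest for the smallest heads.

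For your kind of reconstruction, this cuts the head-size slope by a little more than half. It also lowers normal SBR by around a tenth, so derive both the normal limits and the cutoff afresh from the new output.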